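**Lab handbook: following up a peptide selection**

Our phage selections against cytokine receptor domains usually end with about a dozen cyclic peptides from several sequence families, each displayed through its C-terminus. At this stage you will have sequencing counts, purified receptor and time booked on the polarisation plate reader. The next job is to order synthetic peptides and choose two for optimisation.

1. **Order every hit unlabelled, N-labelled and C-labelled, using short spacers.** Dyes differ chemically from coat proteins, so even labelling the fused end can make nanomolar binding look micromolar. How often is unknown. If funds are short, omit one conjugate.
2. **Titrate receptor into about 1 nM of each conjugate.** Fit anisotropy to f = [S − √(S² − 4RL)]/(2L), with bound fraction f, total receptor R, total conjugate L and S = R + L + Kd. Disagreement between ends well beyond replicate scatter suggests dye interference.
3. **Compete unlabelled peptide against a tracer that is 50–80% bound.** Fit the full competitive equilibrium with that tracer's Kd, because simple IC50 conversions neglect depletion. Prefer a same-family tracer, since others may bind elsewhere.
4. **Use surface plasmon resonance if values cluster near the receptor concentration.** Competition cannot separate those binders.
5. **Rank and reject on unlabelled affinity.** Even a perfect conjugate curve describes only that conjugate.
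6. **Keep tracers within a few-fold of the unlabelled Kd, and retest new cargoes.** Any attachment can alter binding.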